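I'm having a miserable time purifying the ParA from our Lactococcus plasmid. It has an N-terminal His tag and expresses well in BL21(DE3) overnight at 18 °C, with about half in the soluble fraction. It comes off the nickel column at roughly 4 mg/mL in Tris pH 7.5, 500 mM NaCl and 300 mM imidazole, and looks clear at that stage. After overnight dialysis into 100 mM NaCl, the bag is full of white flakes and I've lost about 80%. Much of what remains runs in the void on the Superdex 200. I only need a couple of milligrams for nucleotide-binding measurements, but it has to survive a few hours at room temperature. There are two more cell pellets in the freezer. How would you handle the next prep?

I'd skip the dialysis and keep the salt high, since the drop to 100 mM NaCl probably caused the precipitation.

- Process one pellet in 50 mM Tris pH 7.5, 500 mM NaCl, 10% glycerol, 5 mM MgCl2 and 0.5 mM TCEP.
- Run the nickel eluate straight onto the Superdex in that buffer, keep the included peak near 1 mg/mL, and flash-freeze aliquots.
- Test small samples in 200, 300 and 500 mM NaCl or potassium glutamate for three hours at room temperature, then spin and measure soluble protein. Use the lowest salt that works.

ADP at 0.5 mM often stabilises ParA proteins, but must be removed before binding measurements, so check A260/A280 for carryover. If that fails with the second pellet, try an MBP fusion.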